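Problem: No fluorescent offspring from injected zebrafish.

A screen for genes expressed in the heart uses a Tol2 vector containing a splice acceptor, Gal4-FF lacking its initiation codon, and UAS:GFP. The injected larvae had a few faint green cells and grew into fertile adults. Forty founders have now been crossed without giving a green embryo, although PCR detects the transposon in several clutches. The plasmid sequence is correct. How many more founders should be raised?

Likely cause: The activator is too weak for this design. Gal4 is produced only as a fusion at endogenous levels, where Gal4-FF probably cannot generate detectable fluorescence. More founders may not help. Zero successes among N founders gives a 95% upper limit of about 3/N, here 0.075 lines per founder, which is half the usual Gal4-VP16 planning rate.

Remedy:

1. Rebuild the vector with Gal4-VP16, still without a start codon. It is toxic when overexpressed, but overt harm has not been apparent even in bright fusion lines.
2. Compare the old and new vectors before raising anything. Inject about 25 pg of each, with and without 25 pg of transposase mRNA.
3. Image at three days with identical settings. Expect darkness without transposase. With it, nearly every embryo should have fluorescent cells, and 20–30% should be bright or broadly labeled. Redesign any vector that is dim.
4. Raise the brightest 20–30% from the Gal4-VP16 injections. Budget seven founders per line, counting all tissues, and revise this after the first crosses.
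5. Cross founders directly to a red UAS tester. Gene traps activate both colors. Green alone indicates an enhancer trap, and these can account for two fifths or more of candidates.
6. Locate insertions by inverse PCR or 5′ RACE, and confirm an in-frame fusion linked to fluorescence.
7. Measure wild-type transcript in homozygotes, because anything from almost none to roughly a third may remain.
8. Retest fading lines against the tester. The internal reporter can be silenced while Gal4 stays active.

Limits: The activator evidence covers one backbone and the mechanism is inferred, so do not skip steps 2 and 3. This advice does not apply to Gal4-FF with its own start codon. Fusion traps are also expected to miss proteins with signal peptides. A 2A peptide might recover them, but this is untested and could remove the apparent bias toward insertions early in genes.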